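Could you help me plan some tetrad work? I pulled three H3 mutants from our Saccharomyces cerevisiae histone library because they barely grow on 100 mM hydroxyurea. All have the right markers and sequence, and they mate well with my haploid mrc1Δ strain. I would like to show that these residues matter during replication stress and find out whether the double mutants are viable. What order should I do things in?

Hold the mrc1Δ dissections until you know the ploidy, and put most of your effort into remaking the mutants. Library stocks can turn diploid and still pass every check you describe. Your cross would then be triploid, and its dead spores could look like synthetic lethality. Secondary mutations would also have escaped you, and even strong sensitivity can disappear or worsen in a rebuilt strain.

1. Run each stock on a flow cytometer for DNA content, with a known haploid and diploid. Without a cytometer, dissect a pilot cross to wild type next to a control cross. Heavy spore death across all genotypes points to a ploidy problem and means you should replace that stock by rebuilding.
2. If you want an early indication, put each allele on a plasmid into a haploid deleted for both H3-H4 loci, then remove the covering wild-type plasmid. Don't discard a candidate that grows well here, since extra plasmid copies may hide its defect.
3. Make the definitive strains by integration. Use a haploid with one H3-H4 locus intact and the other replaced by a marker different from your cassette's. Transform, select for the cassette, and keep colonies that have lost the old marker. Confirm them by flanking PCR and sequencing.
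4. Cross in the deletion of the second locus. Take a wild-type cassette through the whole procedure as your control.
5. Check the new strains' ploidy and freeze them straight away. Spot several independent isolates of each on plates with and without hydroxyurea, since a rebuilt mutant may be sick even without the drug.
6. Confirm that sensitivity segregates with the allele, and use these strains to bring in mrc1Δ.

Until the phenotype recurs and cosegregates, write only that the library strain is sensitive. If old and new strains disagree, that alone won't tell you why, as dosage, background and acquired mutations are all candidates. You can skip rebuilding any strain that someone has already validated this way.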